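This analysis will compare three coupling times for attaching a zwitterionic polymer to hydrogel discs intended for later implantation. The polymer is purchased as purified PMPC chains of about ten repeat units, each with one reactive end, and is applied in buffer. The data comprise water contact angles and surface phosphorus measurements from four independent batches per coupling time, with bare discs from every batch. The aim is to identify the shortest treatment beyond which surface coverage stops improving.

Strong wetting can conceal a rough, fibrosis-promoting layer when chains grow unchecked from a gel to micrometre thickness. These chains arrive at a fixed, short length and cannot grow during coupling, so the standard coverage analysis applies.

We will average readings within each batch and treatment, then compare phosphorus and contact angle across coupling times, with confidence intervals. We will select the shortest time at which phosphorus levels off, treating any fall in angle as supporting evidence. Fibrosis will be assessed separately against bare implants.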